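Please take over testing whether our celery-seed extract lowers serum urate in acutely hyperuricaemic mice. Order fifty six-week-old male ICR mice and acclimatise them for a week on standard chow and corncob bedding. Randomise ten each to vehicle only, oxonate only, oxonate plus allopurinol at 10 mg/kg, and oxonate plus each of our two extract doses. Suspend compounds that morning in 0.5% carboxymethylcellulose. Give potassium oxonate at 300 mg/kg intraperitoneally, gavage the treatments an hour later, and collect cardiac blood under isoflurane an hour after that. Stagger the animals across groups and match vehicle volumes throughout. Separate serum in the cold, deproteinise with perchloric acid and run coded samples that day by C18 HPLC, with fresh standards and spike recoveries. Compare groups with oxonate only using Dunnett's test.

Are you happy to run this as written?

Mice normally clear urate quickly through uricase, so I first need to check that the model will still be working when I collect blood. Oxonate inhibits that enzyme temporarily, and at 300 mg/kg intraperitoneally it should leave urate raised at two hours. Oral allopurinol is absorbed quickly enough to act within its one-hour window. A slowly acting extract could be missed, but the question concerns acute lowering, and the vehicle and allopurinol groups will show whether the model responded.

My more serious worry is urate forming after collection. Mouse blood contains xanthine oxidase, which can convert hypoxanthine released by cells into urate while a sample stands. Allopurinol or an active extract could suppress that process in the tube and exaggerate the apparent benefit. Here, though, serum is separated in the cold, which slows the reaction, and perchloric acid then stops it. Same-day analysis limits degradation. Anaesthesia and terminal sampling can also shift urate, but all groups receive the same procedure in staggered order.

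Could the extract fool the assay? Plant antioxidants can interfere with peroxidase-based colour reactions and mimic urate lowering, but HPLC avoids that chemistry. Urate elutes early on C18, whereas the main celery phthalides and flavonoids should be retained much longer. Allopurinol and oxypurinol are separable from it under ordinary conditions. Losses during protein precipitation would show up in the spike recoveries, and fresh standards guard against a deteriorating calibrant.

The dosing also looks reasonable to me. Carboxymethylcellulose suits poorly soluble materials, the suspensions are fresh, and matched volumes prevent hydration differences from masquerading as treatment effects. Dunnett's test against oxonate alone addresses both whether urate rose and whether each treatment lowered it.

I am happy to run this as written, and fairly confident that it will give an interpretable answer. The main remaining risk is missing an effect that needs longer exposure, so a negative result would apply to these doses and this interval.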